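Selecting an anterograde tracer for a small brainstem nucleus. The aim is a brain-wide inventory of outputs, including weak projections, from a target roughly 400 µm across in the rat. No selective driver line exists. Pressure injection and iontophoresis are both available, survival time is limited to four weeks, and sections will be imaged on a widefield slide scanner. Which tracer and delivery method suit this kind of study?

I'd use Phaseolus vulgaris leucoagglutinin (PHA-L), delivered by iontophoresis. Without a driver line, your specificity depends on confining the deposit, and PHA-L gives sites a few hundred micrometers across with little uptake by passing fibers, which matters in the brainstem. It also fills fine axons and boutons well.

Start with 2.5% PHA-L in 10 mM phosphate buffer at pH 8, in a pipette with a 10 to 15 µm tip. Pass 5 µA of positive current, 7 seconds on and 7 off, for 10 to 15 minutes, shortening this if pilot sites are too large. Wait 10 minutes before withdrawing, and use a reversed retaining current on the way in and out. Recording the nucleus's activity first can improve your hit rate.

Allow about two weeks, then perfuse and cut 40 µm sections in four series. Stain with anti-PHA-L, avidin-biotin peroxidase and nickel-DAB, and scan in brightfield, where isolated axons stand out without autofluorescence or bleaching. Use 20x with several focal planes, and put the Nissl stain on an adjacent series so it doesn't hide thin fibers.

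Expect misses, and budget roughly 10 to 12 rats for three or four confined injections. Stain the injection sites first, judging them by the filled cell bodies. Keep the near misses, because they show which projections belong to neighboring structures. Accept a weak target when branching, bouton-bearing axons recur across good cases, and confirm surprising ones retrogradely with cholera toxin B.

The best alternative is iontophoretic AAV expressing GFP, with three to four weeks' survival and anti-GFP staining. Choose it if your scanner is fluorescence only or PHA-L fades in the longest pathways, although tropism may bias which neurons you label. Iontophoretic 10 kDa biotinylated dextran amine is simpler to detect, but it can label passing fibers and the collaterals of retrogradely filled cells, both of which mimic weak outputs.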